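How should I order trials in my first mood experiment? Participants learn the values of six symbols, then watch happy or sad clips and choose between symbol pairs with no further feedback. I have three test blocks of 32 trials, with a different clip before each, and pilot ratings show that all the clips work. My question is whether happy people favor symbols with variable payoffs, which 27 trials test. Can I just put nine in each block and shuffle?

I would put all 27 in the first block, with five fillers. Your ratings show that the clips change reported feelings, but mood's influence on choices can drop sharply across blocks even so. Nine per block might lose a third to a half of your effect.

To see the cost, suppose each block keeps a fraction λ of the preceding effect. Your split preserves R = (1 + λ + λ²)/3 of it, and the sample you need grows roughly as 1/R². That means nearly twice the participants at λ = 0.7 and about three times at 0.45.

Preregister the happy-versus-sad difference in block one as your main test. Run the secondary pairs afterward, accepting that they may underestimate mood effects. If you add more critical pairs, start block two with them, counterbalance items, and fit a mixed-effects logistic model with group, block and their interaction, coding the first block as zero.

This advice has a narrow evidence base, so graph your pilot's choice differences across and within blocks. If they clearly hold steady, your even split is reasonable.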